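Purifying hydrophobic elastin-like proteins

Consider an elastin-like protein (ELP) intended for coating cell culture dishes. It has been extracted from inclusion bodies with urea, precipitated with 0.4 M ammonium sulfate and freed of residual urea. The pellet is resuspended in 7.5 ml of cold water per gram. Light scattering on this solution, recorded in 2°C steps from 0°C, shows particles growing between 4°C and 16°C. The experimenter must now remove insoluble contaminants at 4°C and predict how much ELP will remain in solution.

A single transition temperature suggests that the protein will either all dissolve or all sediment. In practice, aggregation spans a range. At its lower edge, most ELP stays in the supernatant, and the amount lost grows with spin time. At about 17,000 g, allow for losing a fifth in a few minutes and a third in half an hour. These allowances derive from a single construct and need checking for each protein and rotor.

Spin aliquots for times from 2 to 30 minutes, noting their temperatures afterward, since warming may add to the loss. Quantify ELP in both fractions by gel densitometry, correcting for dilution and volume. Loss is pellet ELP divided by total ELP, and the expected supernatant mass is input × (1 − loss).

Choose the shortest spin that clears contaminants, beginning with 2 minutes. Make this adjustment before considering more urea, because 4 M can move the transition beyond practical warming temperatures. Finally, hold the supernatant at room temperature for 30 minutes, spin for 20 minutes at 25°C, and check the redissolved pellet's purity.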